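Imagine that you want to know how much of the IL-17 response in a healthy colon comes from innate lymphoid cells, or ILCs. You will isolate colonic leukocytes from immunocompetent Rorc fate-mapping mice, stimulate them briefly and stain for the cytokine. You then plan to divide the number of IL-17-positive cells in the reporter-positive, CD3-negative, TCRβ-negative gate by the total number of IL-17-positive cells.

Look hard at your numerator. T cells carry that reporter too, and even after CD3 and TCRβ exclusion, CD5-positive T cells can make up almost half of the colonic gate. Any IL-17 they produce will be credited to ILCs.

Simply halving the answer will not do, because the two populations need not make the cytokine equally often. You have to separate them cell by cell. Add CD5 to the panel, set its boundary with a fluorescence-minus-one control and the sample's T cells, and put only the CD5-negative producers from that gate in your numerator.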